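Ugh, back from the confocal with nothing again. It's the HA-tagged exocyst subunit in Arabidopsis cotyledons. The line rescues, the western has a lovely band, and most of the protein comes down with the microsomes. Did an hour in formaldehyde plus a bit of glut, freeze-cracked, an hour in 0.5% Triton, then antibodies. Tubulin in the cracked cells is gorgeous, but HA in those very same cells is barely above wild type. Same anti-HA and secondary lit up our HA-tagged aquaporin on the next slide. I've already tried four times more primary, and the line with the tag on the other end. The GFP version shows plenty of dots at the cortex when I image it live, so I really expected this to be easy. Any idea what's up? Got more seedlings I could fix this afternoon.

I suspect the Triton is stripping it out. Exocyst subunits are peripheral membrane proteins and can wash away despite aldehyde fixation, while tubulin and an integral aquaporin stay put.

This afternoon, anchor it first with the crosslinker MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester), freshly diluted from DMSO. Use 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9, with 0.05% Triton, at room temperature. Give 20 minutes in 400 µM MBS, then an hour in 200 µM MBS, 2% formaldehyde and 0.5% glutaraldehyde. Wash, crack and permeabilize for an hour in 0.1% Triton.

It may not hold exocyst, so compare with and without MBS, with wild type alongside. If you have none today, try no detergent throughout, or 0.05% Triton for 10 minutes, though neither may be enough.

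Take the GFP line through too, imaging after fixation and after Triton. Dots lost after Triton confirm extraction. If they vanish during fixation, vacuum infiltrate fresh fixative to catch them faster. If they survive both, HA is probably masked or too sparse, so drop the glutaraldehyde, then try tyramide amplification.

Your fallback is anti-GFP on the GFP line.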